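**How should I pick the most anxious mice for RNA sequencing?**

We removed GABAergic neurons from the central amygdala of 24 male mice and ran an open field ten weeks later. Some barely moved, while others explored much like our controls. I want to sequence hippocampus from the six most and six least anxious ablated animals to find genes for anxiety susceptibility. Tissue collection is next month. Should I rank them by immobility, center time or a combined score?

**Best answer**

Any of those rankings could give you a list of seizure-responsive genes labeled as anxiety genes. Your ablation can produce epilepsy within one to two months, probably by disinhibiting the posterior basolateral amygdala, and a new environment appears to provoke attacks. Seizures can look like freezing, and postictal mice move little. Your top six might therefore be the ones that seized, and seizures strongly alter hippocampal gene expression.

Settle this while the animals are alive.

1. Have the videos, including transfers, scored blind on the modified Racine scale: 1 for facial movements, 2 for head nodding, 3 for unilateral forelimb clonus, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. Look up any unexplained losses.
2. Fit ablated and control mice with frontal and parietal skull screws and a cerebellar reference. After recovery, collect EEG at 1 kHz with synchronized video over several home-cage days, the transfer and a test in a new arena. Recording the test matters most, because a quiet home cage cannot tell you what happens there.
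3. Match each immobile bout to its trace. Using thresholds set from baseline and control recordings, mark spikes and the high-amplitude discharges followed by flattening that indicate generalized seizures.
4. Report seizure incidence. Compute your scores with and without ictal and postictal time, ending each exclusion when the EEG recovers, and see whether the ranking changes.

Even a stable ranking could reflect chronic epilepsy, and a short clean recording can miss sporadic or deep seizures. The evidence for this risk is limited, and how much it shifts anxiety scores is unknown, so you need your own comparison.

If your real interest is normal anxiety circuitry, use earlier testing or acute reversible inhibition, still with EEG. Until seizures are assessed, label these samples by immobility after ablation and list seizures as a possible cause.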